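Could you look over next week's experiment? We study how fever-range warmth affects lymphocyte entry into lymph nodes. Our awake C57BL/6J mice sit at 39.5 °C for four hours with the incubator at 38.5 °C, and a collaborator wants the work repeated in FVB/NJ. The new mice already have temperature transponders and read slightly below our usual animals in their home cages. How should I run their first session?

Most people would reuse 38.5 °C, perhaps minus a degree, but either could overheat these mice. Strains can need air temperatures about 5 °C apart: C58/J rests cooler than C57BL/6J, yet reaches your target at just 33.5 °C.

Pilot two or three FVB/NJ mice near 33.5 °C, scanning every five minutes. Add 0.5–1 °C only when readings level off below target. Reduce the heat if any animal nears 40 °C, and remove and cool it at 40.5 °C or if distressed. Adopt the setting that holds each within 39–40 °C throughout.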